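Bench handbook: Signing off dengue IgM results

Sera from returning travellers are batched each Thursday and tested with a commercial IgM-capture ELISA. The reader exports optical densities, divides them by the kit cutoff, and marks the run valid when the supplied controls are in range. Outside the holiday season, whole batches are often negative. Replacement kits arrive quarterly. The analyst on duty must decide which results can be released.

1. Add an independently confirmed, weakly positive dengue IgM serum and a negative serum to every run, especially with new lots. Supplied controls may be biotinylated IgM, which gives colour even when failed antigen or detection antibody makes every patient read negative.

2. Release negatives only if the independent positive reads positive in that run. Its signal depends on every reagent a patient's does.

3. If it fails or was omitted, withhold the negatives and retest with working reagents and both sera. The reader's "valid" flag cannot exclude this failure.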